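What could be wrong with keeping only clean observations? Geneticists who retain only DNA positions successfully read in nearly every genome end up underestimating diversity. The positions that vary are the likeliest to fail, so tidying the data strips out what they came to measure.

Microbiologists who type only well-separated Campylobacter colonies can miss an abundant type altogether, possibly because types differ in how they grow on agar. Extra picks don't cure this. In each case, the easily scored items are unrepresentative.

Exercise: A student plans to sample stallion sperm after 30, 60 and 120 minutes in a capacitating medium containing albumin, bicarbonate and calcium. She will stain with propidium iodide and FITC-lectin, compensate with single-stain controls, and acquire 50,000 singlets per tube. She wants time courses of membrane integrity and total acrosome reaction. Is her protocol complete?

Solution: She accepts only one form of event, and a large count cannot repair an entry rule that is linked to the outcome. Singlets correspond to the readable positions and separate colonies. Which cells are excluded is a fact of sperm biology: in this medium, motile ones adhere by their heads. Her singlets will be enriched for dead cells, and she will blame the incubation.

Live staining will put integrity about 20–30 points too low and total acrosome reaction too high. At each time she should:

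- Measure total motility on a separate aliquot.
- Stain with fixable viability dye for 30 minutes and fix in 2% paraformaldehyde, since dispersal harms live membranes.
- Wash, treat with 1% Triton X-100 for 10 minutes, wash, and add Accumax and FITC-PSA.
- Subtract percent motile from percent intact, and search microscopically for clumps if the answer is well below zero.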